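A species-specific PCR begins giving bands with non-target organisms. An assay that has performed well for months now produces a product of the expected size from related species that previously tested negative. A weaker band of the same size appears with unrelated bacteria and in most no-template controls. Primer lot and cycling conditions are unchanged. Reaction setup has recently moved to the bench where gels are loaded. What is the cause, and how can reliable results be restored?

The cause is almost certainly amplicon carryover from the gel bench. Opening finished reactions contaminates pipettes, racks and surfaces with a perfect template, which explains the correctly sized band in the no-template controls.

Move setup to a clean area, ideally another room, with dedicated pipettes, filter tips, racks and coats. Work in one direction, from master mix to template addition to amplification to gels, and bring nothing back. Discard opened water, master mix and working primers, and make single-use aliquots from clean stocks. Treat surfaces with freshly diluted 10% household bleach for ten minutes, then rinse with water. Ethanol does not destroy DNA.

Next, run about eight no-template controls, the related species and a weak positive, added last. If the blanks still amplify, replace the primer stocks and check the pipettes. If only the bacterial negatives amplify, their DNA was probably contaminated too, so re-extract from pure cultures. Should the stronger bands from related species persist in fresh extracts, sequence them and check the cycler's annealing temperature for true cross-reaction.

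For recurring carryover, use dUTP with uracil-DNA glycosylase. This will not remove existing ordinary amplicons, so the fallback is a primer pair that binds outside the old product.

Resume testing after two or three clean runs, and repeat all positives obtained since the move from the original material.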